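Suppressing an activity seldom removes it, and what survives can be enough to give a large response.

In fruit flies, a repressor stabilised by trimethoprim is used to hold back neuronal gene knockdown during development. At 25°C it holds incompletely. Adults can climb poorly from their first day, and damage acquired while growing is mistaken for rapid degeneration.

In mycobacteria, altering a protein's export signal can end its release into the medium yet leave it extractable from the surface with detergent. Why is unknown. Anyone treating that mutant as a blank would write off the real surface signal.

The mechanisms need not match. In each case, a condition is trusted as zero because of its label.

**Worked case**

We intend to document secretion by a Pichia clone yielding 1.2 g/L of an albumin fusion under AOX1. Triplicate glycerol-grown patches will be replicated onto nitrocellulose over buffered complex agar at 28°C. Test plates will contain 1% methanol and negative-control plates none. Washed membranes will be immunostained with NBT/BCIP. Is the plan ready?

Its only control retains all the machinery for producing signal, so any remaining activity will raise the baseline. Omitting methanol stands where the fly repressor and the altered export signal stood. Transfer from glycerol probably derepresses AOX1 in part, and accumulated protein probably saturates the stain. Authentic secretion would then be rejected as artefact.

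The plan needs changing. A strong secretor can stain as heavily without methanol as with 1%, although observations are few. Add an empty-vector strain to every membrane as the negative control, incubate methanol-free plates separately, and develop all membranes equally. If dose dependence must also be shown, measure diluted supernatants, or use a weak secretor, which should respond across roughly 0.05–0.2% methanol.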